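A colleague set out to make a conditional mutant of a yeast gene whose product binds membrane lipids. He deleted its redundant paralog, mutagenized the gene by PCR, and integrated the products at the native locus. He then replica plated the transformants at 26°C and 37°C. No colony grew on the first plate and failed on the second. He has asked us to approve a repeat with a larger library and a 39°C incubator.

Turning up the heat is the standard response to an empty screen, but it assumes that defects worsen steadily with temperature. Cells can compensate as they warm. In yeast lacking BOI2, boi1 mutants can fail at 35°C and grow at 37°C, possibly because increased PI(4,5)P2 assists a weakened binding domain. His screen would discard such alleles, and 39°C might miss them too.

He should instead replicate at 26°C, 35°C and 37°C, adding 33°C if practical, on shelves checked with a thermometer. After two days, he should keep everything that grows at 26°C and fails on any warmer plate, regardless of recovery. Serial dilutions beside the parent will establish each restrictive temperature.

I would also move the library to a centromeric plasmid, delete the chromosomal gene under cover of a wild-type URA3 plasmid, and remove that cover on 5-FOA at 26°C. For BOI1, this route works where integration has failed, perhaps through slightly higher expression.

Both lessons come from one gene, and conventional screens work for others, so the 37°C plate should stay.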